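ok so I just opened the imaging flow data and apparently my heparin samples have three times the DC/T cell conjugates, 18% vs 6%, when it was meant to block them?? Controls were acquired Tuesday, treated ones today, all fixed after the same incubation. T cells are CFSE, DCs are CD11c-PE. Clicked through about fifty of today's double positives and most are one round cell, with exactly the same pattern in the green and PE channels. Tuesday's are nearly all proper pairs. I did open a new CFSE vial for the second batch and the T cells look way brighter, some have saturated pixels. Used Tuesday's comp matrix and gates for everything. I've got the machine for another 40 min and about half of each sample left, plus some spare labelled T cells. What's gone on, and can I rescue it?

The brighter CFSE is almost certainly spilling into PE, making single T cells look double positive. One round cell with an identical pattern in both channels is the giveaway. It's probably rescuable, but saturated pixels can't be compensated, so use your 40 minutes to reacquire.

1. Run a little of today's spare T cells first. Lower the 488 nm power until the brightest cells no longer saturate, checking Raw Max Pixel (below 4095 on a 12-bit ImageStream). If these cells fall in your old double-positive gate at the original settings, that confirms the cause.
2. Briefly check that PE-positive DCs and Tuesday's dimmer T cells remain visible. If you have a 561 nm laser, use it to keep PE strong.
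3. Record 500 to 1,000 CFSE-only cells at the new settings, with brightfield and side scatter off for compensation. Do the same for PE using stained DCs or beads if available. Otherwise, save the settings and collect that control later.
4. Spend most of the slot rerunning treated samples and Tuesday's remaining controls at identical settings. Do one of each first in case time runs out, aiming for a few hundred real pairs per sample.
5. Afterwards, build a new matrix and gate conjugates by shape as well as colour. Use brightfield area and aspect ratio to find doublets, then require separate, touching CFSE and PE objects. Check the images and use the same denominator throughout.

If you can't rerun, apply that image-based gating to the existing files, or score pairs blind by eye. Simply discarding saturated events could bias the result.

Don't read the 18% as a heparin effect. Even the corrected comparison is provisional, because treatment is confounded with labelling batch. Next time, titrate the new CFSE, split one labelled batch between control and heparin, and acquire them together with fresh single-colour controls.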